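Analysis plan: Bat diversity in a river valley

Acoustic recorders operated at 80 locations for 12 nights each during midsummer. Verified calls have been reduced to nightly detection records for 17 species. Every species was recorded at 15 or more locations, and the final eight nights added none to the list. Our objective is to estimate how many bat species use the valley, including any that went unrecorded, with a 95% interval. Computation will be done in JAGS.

Standard practice is to fit a data-augmented occupancy model and accept richness only when its R-hat falls below 1.1, but that rule can reject the most complete surveys. With our Beta(0.001, 1) inclusion prior, values exceeding 1.5, including infinity, arise when virtually every species has been found, owing to very slow mixing of the inclusion indicators. Sparse datasets tend to pass more easily despite diffuse, often upwardly biased estimates.

We will therefore quantify completeness before interpreting diagnostics. The probability of missing a species, [1 − ψ(1 − (1 − p)^12)]^80, will be averaged over pilot community distributions of occupancy ψ and nightly detection p.

If it is close to zero, as anticipated, we will not rely on prolonged sampling to lower R-hat. Chains will begin with 0%, 50% and 100% of undetected candidates included. Hyperparameters will receive their own convergence assessment, and individual richness traces will accompany the interval, with sustained sticking flagged, including at 17.

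We will also test sensitivity to priors and covariates, while acknowledging that bats nearly inaudible to the recorders cannot be ruled out.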